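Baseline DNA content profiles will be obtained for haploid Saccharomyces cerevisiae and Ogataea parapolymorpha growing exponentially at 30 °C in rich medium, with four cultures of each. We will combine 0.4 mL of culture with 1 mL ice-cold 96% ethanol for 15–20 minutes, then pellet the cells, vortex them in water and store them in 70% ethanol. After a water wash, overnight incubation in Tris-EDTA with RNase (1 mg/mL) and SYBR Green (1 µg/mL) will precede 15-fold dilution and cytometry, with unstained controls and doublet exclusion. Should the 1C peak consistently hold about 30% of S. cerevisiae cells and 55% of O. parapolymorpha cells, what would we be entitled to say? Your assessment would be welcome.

Following the DNA from the flask, your mixture gives about 69% ethanol, which stops the cycle promptly and leaves chromosomes inside the cells. Pelleting and washing lose some cells, but would need to be strongly selective for one stage to explain a 25-point gap, which is unlikely.

At staining, dye can also bind RNA and mitochondrial DNA. Overnight RNase at that concentration should remove most RNA, and mitochondrial DNA mainly shifts or broadens peaks. Some dye may leave on dilution, but that changes brightness without changing the proportions, provided 1C and 2C remain resolved.

The likeliest loss comes at counting. Vortexing may leave divided mothers and daughters attached, so two 1C cells are read as one 2C event or discarded as a doublet. To turn a true 55% into 30%, however, roughly half to two-thirds of the S. cerevisiae 1C cells would have to be paired. That is possible in a clumpy strain, but 30% is an ordinary value for this yeast in rich medium. Comparing a briefly sonicated aliquot would show the size of any bias.

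You can say that, under these conditions, a substantially larger share of O. parapolymorpha cells has unreplicated DNA, about 55% against 30%, consistent with G1 occupying more of its cycle. The remainder includes S, G2, mitotic and not-yet-separated cells. These percentages don't establish a longer G1 in minutes, which requires doubling times and allowance for the excess of young cells and unequal mother and daughter cycles.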